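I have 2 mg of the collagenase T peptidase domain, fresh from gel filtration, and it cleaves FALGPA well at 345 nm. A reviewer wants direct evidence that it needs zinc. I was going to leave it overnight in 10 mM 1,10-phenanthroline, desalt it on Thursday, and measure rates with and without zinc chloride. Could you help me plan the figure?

Use EDTA instead. Phenanthroline seems gentler because it spares calcium, but overnight exposure costs this domain about half its activity, and zinc, calcium or both will not bring it back. Your figure could wrongly suggest that zinc is irrelevant.

Incubate overnight at 4 °C with 10 mM EDTA, alongside a mock. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, and dilute to 0.1 mg/ml. Give each preparation no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C. Assay about 10 µg/ml enzyme in matching buffers at 25 °C, in independently repeated triplicates. Normalize to the mock given both metals, since gel-filtered enzyme can be only half active.

Expect little from either metal alone and roughly fourfold activity with both. Substantial activity survives stripping, so for your lowest baseline, include a stripped sample with 1 mM EDTA in the assay.

Results are mixed between labs, so confirm recovery on a small aliquot before committing your 2 mg.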